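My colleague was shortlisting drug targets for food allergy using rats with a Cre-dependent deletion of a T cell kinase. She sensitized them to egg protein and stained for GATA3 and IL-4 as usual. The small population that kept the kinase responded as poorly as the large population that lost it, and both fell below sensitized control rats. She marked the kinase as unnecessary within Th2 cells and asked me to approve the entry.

The entry is premature. Her kinase-positive cells also failed, possibly because too few neighbors supplied the IL-4 that sustains differentiation. That explanation is unproven in these rats, but it could conceal a real intrinsic requirement. She should build chimeras from equal parts mutant and wild-type marrow, with markers distinguishing both donors and the host. After at least eight weeks, she should sensitize them and compare donors within each rat. Wild-type cells must respond strongly, or she needs less mutant marrow. If mutant cells still fail in that restored environment, they need the kinase themselves.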